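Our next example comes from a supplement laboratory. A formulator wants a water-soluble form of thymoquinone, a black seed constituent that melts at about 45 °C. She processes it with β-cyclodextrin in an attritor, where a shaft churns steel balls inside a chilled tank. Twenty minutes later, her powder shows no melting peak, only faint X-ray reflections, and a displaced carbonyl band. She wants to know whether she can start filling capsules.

She must first measure how much thymoquinone remains. Chilling the tank cannot eliminate heat and shear at each collision, and partly destroyed material can give those same signals. Losses can be large, though they depend on the compound. So she assays several portions by HPLC, with unmilled blend to check extraction. Fill weight is the target dose divided by the measured fraction of intact drug. If much is missing, and longer extraction and equipment rinses don't find it, she should try spray-drying or freeze-drying, then assay again.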